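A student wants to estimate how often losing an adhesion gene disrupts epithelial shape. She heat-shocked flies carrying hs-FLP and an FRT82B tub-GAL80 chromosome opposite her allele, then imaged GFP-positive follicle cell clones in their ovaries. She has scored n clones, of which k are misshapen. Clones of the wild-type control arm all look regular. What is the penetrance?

Labeled clones arise through recombination or through heritable silencing of GAL80, which leaves cells heterozygous. If silencing contributes a fraction f and mutant penetrance is p, the expected abnormal share is k/n = (1 − f)p.

That dilution matters in neuroblasts of the larval central brain. These clones are in the ovary, however, and such background has not been detected in gonads. Taking f as zero gives the ordinary estimate, p = k/n. She should score her green clones as mutant and report that proportion, with an interval obtained by resampling flies.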